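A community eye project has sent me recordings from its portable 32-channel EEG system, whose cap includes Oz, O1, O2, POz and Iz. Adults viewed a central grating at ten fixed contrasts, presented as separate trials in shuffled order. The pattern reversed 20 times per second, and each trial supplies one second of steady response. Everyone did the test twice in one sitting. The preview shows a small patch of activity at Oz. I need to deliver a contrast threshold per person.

A quick pass with the default whole-head average could lose weak responses in noise, giving thresholds that are too high and unstable between repeats. That reference leaves common posterior activity in place and can bring in movement from elsewhere on the cap. Shuffled trials and portable hardware do not change the geometry. If the response is focal and the background is shared, a nearby reference can remove proportionally more background.

First I will repair bad channels, because one poor contact would make up a fifth of my new reference. I will also confirm on average-referenced maps that the peak really is compact around Oz.

Next comes the step that matters most, which is subtracting the mean of Oz, O1, O2, POz and Iz from every channel. Oz then equals 0.8 times its difference from the mean of the other four. This approximates a Laplacian, and the 0.8 drops out of any z-score. Lower voltages are expected.

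I will sort trials by contrast, average their reversal-aligned waveforms and take Fourier amplitudes. My score is z = (amplitude at 20 Hz − mean noise amplitude) / standard deviation of the noise amplitudes, with noise taken from 13–18 and 22–27 Hz.

For each person, I will choose the electrode with the greatest mean z over the five highest contrasts. Pooling the five cluster waveforms would leave exactly zero. With the levels ordered from highest to lowest, the threshold goes at the last nonsignificant one whose four predecessors include at least three above 2.33.

The advantage is not established for this device, and it could vanish if independent contact noise dominates. I will therefore process everything with the whole-head average too, comparing z-scores, failed estimates and ICC(3,1), and resampling participants for intervals on the differences. My report will call these EEG thresholds, since agreement with perception and stability across days need their own checks.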